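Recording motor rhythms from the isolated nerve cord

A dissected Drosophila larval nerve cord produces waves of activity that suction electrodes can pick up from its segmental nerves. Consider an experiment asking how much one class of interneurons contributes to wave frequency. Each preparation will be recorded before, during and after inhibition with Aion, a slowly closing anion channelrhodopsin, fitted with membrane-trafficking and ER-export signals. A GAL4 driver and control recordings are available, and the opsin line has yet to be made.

Each recording reflects both the effect of light and any effect of carrying the opsin. Trafficking signals deliver protein to the surface more efficiently, so less expression is needed. Adding the strongest vector can disturb the circuit in darkness. Normalising each cord to its opening period then hides the disturbance, and an impaired cord may still respond convincingly to light.

Build the line in a 5×UAS vector, such as pUAST-attB at attP2, and omit Syn21 as a precaution. If two lines are affordable, place a 20×UAS version at the same site.

Before any activating light, compare absolute wave frequencies from dark-reared, retinal-fed larvae with those of parental and no-retinal controls. Dissect under dim light that does not open the channel. If the rhythm is abnormal, exclude light leaks and lower expression. Raise expression only when the rhythm is normal and inhibition inadequate. Check recovery under 595 nm light in separate preparations.

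Evidence for this defect comes from one opsin in a larval nociceptive circuit, so these controls must establish its size here.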